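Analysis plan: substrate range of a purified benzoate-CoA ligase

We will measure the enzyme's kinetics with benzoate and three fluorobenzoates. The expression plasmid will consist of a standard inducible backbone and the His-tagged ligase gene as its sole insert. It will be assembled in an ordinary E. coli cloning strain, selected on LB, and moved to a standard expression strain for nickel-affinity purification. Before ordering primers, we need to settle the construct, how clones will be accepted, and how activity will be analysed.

First, read the plasmid map for a benzoate transporter accompanying the ligase, because that decides the design. In E. coli on rich medium, a plasmid joining the transporter BenK to a CoA-activating enzyme gives no correct clones, even with no benzoate added, whereas a version that also encodes benzoyl-CoA-consuming enzymes can be built. Our only insert is the ligase. That gene clones normally by itself and yields active enzyme, so consuming genes would add work without serving any purpose here.

The work will therefore follow the usual sequence.

1. Amplify the ligase gene, assemble it into the backbone, and transform the cloning strain. Plate on LB with the appropriate antibiotic and no inducer, alongside a vector-only control to show the background.

2. Screen colonies by PCR and sequence plasmids with an insert of the expected size. Accept a clone when its promoter, tag and entire reading frame match the design.

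3. Transfer that plasmid to the expression strain, grow and induce the culture, and check the soluble fraction by SDS-PAGE.

4. Purify the protein on nickel resin, exchange it into assay buffer, and determine its concentration.

5. Confirm activity with benzoate, CoA, ATP and magnesium, following benzoyl-CoA formation by HPLC against a standard. Include reactions lacking enzyme and reactions lacking benzoate. The substrates reach the purified protein directly, so there is no uptake function to test.

6. For each acid, measure replicate initial rates over a range of concentrations, holding ATP and CoA at saturating levels. Use only the linear part of each time course and subtract the blank.

7. Fit the Michaelis-Menten equation, inspect the residuals, and report the turnover number, Michaelis constant and their ratio with confidence intervals. Compare the substrates by that ratio.

We will order primers for the single-gene construct as drawn.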